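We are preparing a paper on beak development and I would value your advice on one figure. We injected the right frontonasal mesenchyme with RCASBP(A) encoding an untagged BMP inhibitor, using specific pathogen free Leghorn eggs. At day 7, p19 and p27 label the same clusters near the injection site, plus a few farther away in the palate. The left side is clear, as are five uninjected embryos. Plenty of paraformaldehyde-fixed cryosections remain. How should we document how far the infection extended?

Restain for the subgroup A envelope before drawing any boundary. Both of your antibodies detect Gag, which chick embryos frequently produce from endogenous proviruses, regardless of flock certification. The palatal clusters, and even some near the injection site, could be of that kind.

Your checks cannot decide this. Endogenous p19 and p27 appear together, a patch can occur on just one side, and embryos from one flock differ, so five negatives cannot clear a sixth. Genomic PCR for the p27 region will not help either, as almost all embryos carry it.

1. Confirm from the plasmid records that the vector is subgroup A. The endogenous loci are subgroup E, so the gp85 envelope protein tells them apart.
2. Apply chicken polyclonal antiserum specific for subgroup A overnight at 4°C, beginning at 1:5000. Follow with fluorescent anti-chicken IgY.
3. Validate it yourself, as its record rests on limited unpublished experience. Titrate on tissue known to be infected and on uninjected tissue. Run the secondary alone too, because it may bind the embryo's IgY.
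4. Look for the most telling control by staining roughly every fifth facial section of about eight uninjected embryos for Gag. Any positive patch should be blank for envelope on the neighbouring section. Finding no such patch does not make Gag safe to score.
5. If you cannot get a working antiserum, use in situ hybridization directed at the subgroup-specific regions of gp85.
6. Draw the extent of infection in each embryo from envelope signal. Include the palatal clusters only if they are envelope-positive, and leave out any that show Gag alone.
7. Detect the inhibitor's transcript or protein separately before linking the beak phenotype to that territory.

For your next construct, an epitope tag or fluorescent reporter would simplify the mapping, provided the insert stays below about 2.5 kb.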